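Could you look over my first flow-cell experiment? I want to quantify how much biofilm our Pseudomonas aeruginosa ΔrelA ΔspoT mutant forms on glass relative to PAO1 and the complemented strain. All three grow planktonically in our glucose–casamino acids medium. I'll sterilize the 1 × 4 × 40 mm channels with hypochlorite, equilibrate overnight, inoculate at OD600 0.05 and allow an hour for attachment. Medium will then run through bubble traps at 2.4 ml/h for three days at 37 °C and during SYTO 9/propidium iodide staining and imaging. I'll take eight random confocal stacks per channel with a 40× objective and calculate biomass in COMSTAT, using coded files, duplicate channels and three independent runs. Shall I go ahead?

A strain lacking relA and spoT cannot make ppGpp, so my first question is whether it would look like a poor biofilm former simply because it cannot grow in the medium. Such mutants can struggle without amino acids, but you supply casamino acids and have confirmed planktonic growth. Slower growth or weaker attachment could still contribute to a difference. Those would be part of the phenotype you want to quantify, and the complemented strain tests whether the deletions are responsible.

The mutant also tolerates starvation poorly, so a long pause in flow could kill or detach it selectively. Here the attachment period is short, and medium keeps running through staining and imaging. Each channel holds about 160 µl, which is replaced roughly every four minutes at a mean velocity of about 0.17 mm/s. That average describes the bulk liquid, though, and your images come from the surface. Would an unattached cell there actually be carried away? Velocity falls to zero at the glass, and these dimensions give a wall shear stress of only about 1 mPa. Settled cells and loose clumps could easily remain, and nothing in the plan challenges their attachment. SYTO 9 will label them along with true biofilm, while propidium iodide reports only membrane damage.

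If PAO1 attaches firmly and the mutant barely does, this extra material inflates the mutant's value disproportionately. For illustration, if the mutant measures a fifth of PAO1 and half of that is loose, a tenfold defect reads as fivefold. Complementation could still work perfectly, so it would not warn you that the size was wrong.

Add an identical faster flush to all channels at the end of growth, using complete medium at 37 °C. Set it beforehand on spare PAO1 channels, at a rate and duration where drifting cells vanish and biomass levels off without the biofilm tearing, and record both. Then go back to 2.4 ml/h, stain with both dyes and compare the biomass that stayed attached.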